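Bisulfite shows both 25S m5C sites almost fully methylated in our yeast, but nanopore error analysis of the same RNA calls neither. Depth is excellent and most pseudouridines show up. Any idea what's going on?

Most likely both results are right, and you have hit a blind spot of error analysis. Pseudouridine causes strong U-to-C miscalls, whereas m5C changes the current only slightly and is often basecalled as ordinary C. Even complete methylation can therefore go uncalled, and more depth is unlikely to help.

Near-complete methylation is expected at C2278 and C2870. If neighbouring cytosines converted well, I would trust the bisulfite. If they also resisted conversion, repeat it with stronger denaturation, since rRNA structure can protect them.

To get nanopore evidence, I would try these in order:

- Inspect about five bases either side of each site before filtering, as a weak signal can fall on a neighbour. Confirm that both coordinates match your reference.
- If you used RNA004, rebasecall the raw data with Dorado's m5C model. Include unmodified 25S transcript if possible, because false positives occur in heavily modified RNA.
- Compare current and dwell time against that transcript using Nanocompore or a similar tool that supports your chemistry.
- For the cleanest test, compare wild type with an rcm1 deletion, which loses C2278 methylation while keeping nearby modifications. C2870 needs a catalytic nop2 mutant, because the gene is essential.

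If those show nothing, report the sites as methylated by bisulfite and undetected by nanopore.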